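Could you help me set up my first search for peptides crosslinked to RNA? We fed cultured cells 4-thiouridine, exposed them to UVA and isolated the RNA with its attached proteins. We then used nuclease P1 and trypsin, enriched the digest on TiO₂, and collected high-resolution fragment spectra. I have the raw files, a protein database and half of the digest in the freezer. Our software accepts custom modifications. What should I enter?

Enter two masses before anything else: +385.9916 Da (C9H12N2O11P2) and +306.0253 Da (C9H11N2O8P). The lighter is 4-thio-UMP after loss of H₂S, as P1's cleavage chemistry predicts. The heavier has a second phosphate, and it can be the most frequent adduct of all. A list reasoned from the enzyme alone misses it without any warning, and adding intact dinucleotides does not help.

1. Explore with a wide pilot. Add +611.0666, +612.0506, +635.0778 and +651.0727 Da for extension by C, U, A and G. Try forms with another HPO₃ (+79.9663 Da) or with H₂S retained (+33.9877 Da). Prune unconvincing options to limit false matches, but keep both starting masses.

2. Let the adducts break during fragmentation. Compare remnant lists drawn from the intact adduct, its phosphate-loss products, the base at +94.0167 Da and no remnant. Use whichever identifies the most spectra at 1% false discovery rate.

3. Permit crosslinks on every amino acid and two or more missed cleavages. Expect most crosslinked peptides to contain an uncut site.

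4. Switch off protein phosphorylation, then inspect the heavier matches. Precursor mass cannot tell a second phosphate on the nucleotide from one on the peptide, so look for several ions showing that serines, threonines and tyrosines carry none.

5. Treat part of your frozen digest with lambda phosphatase and process it beside an untreated part. This enzyme strips protein phosphates while largely sparing nucleotides. A separate phosphopeptide search should show a steep fall while the +385.9916 matches remain. Should those fall too, they may be phosphopeptides. This tests the class, so each site still needs its own fragments.

Finally, count the matches for each adduct. The diphosphate may come from dinucleotide breakdown, but that is unproven, and its prevalence is poorly established beyond one laboratory's yeast samples.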